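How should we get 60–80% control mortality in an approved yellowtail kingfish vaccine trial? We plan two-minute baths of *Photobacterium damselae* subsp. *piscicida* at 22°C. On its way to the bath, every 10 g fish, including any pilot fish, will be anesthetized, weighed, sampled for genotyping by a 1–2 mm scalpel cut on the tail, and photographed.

**Best answer:** With any external dose, I first ask whether something blocks entry, since that makes susceptible targets look tolerant. An oily insecticide can appear inactive without surfactant, for instance, probably because insect wax limits uptake. Intact kingfish likewise show low, uneven mortality after brief baths even at 10⁷ CFU/mL, probably thanks to their skin and mucus.

That takes unbroken skin, though, and your genotyping gives every fish a fresh opening of the kind that makes mortality dose-dependent.

Just titrate normally. About three weeks ahead, run unvaccinated fish through your full routine at 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL, about 20 per dose across two tanks, and pick the concentration that meets your target.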